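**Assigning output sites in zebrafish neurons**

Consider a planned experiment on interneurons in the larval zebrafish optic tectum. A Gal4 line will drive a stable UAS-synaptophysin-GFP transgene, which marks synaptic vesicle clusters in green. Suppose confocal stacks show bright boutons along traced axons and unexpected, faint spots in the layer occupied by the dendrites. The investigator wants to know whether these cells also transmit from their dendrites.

Most people would first image more fish from the same cross. Yet background from a reporter can recur just as faithfully as a synapse does.

Adult Drosophila supply the warning. There, a stock carrying the dendrite marker DenMark and the vesicle marker synaptotagmin-eGFP stains the subesophageal zone green with different taste projection neuron drivers, whether those cells have dendrites or terminals there. This does not establish that a fish reporter behaves similarly, but if it does, faint spots could be wrongly credited to dendrites.

Begin with several siblings that carry the same number of reporter copies but lack Gal4. Image them beside the experimental fish under identical settings, and keep only signal clearly above their range in the same layer. Blank siblings exclude only expression without Gal4.

The first thing to try on surviving spots is a contrasting membrane label in isolated cells, examined plane by plane. Follow it with an independent release-site marker that has its own driverless control. Report the axonal boutons now, and reserve dendritic output for spots that pass both tests.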